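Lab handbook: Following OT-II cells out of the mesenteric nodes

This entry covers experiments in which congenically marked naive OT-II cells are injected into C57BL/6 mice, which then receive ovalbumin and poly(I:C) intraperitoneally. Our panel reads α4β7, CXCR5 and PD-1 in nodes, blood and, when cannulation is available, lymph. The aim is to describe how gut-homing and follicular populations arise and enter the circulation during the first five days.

Settle the transfer size first. Although crowded precursors might be expected to compete and express less α4β7, large transfers increase the α4β7+ fraction on day 3.

1. Give separate groups 5,000, 50,000 and 200,000 cells, immunize them identically, and harvest on both days 3 and 5. Day 3 matters most, because the doses look alike by day 5.

2. Compare the early groups in mesenteric nodes. At the lowest dose, day 3 blood holds only on the order of a hundred donor cells per gram, which is too few to phenotype.

3. For every marker and day, calculate high-dose percentage minus low-dose percentage, with a confidence interval to judge convergence. Expect a positive α4β7 difference that shrinks toward zero, and no detectable shift in CXCR5+ or CXCR5+α4β7+ frequency. A decline over time within one large-transfer group cannot measure the bias, because the response itself also changes.

4. Weigh terminal blood and calculate, for each subset, relative egress = donor cells per gram of blood / donor cells in the nodes. This tests whether altered exit could explain a difference. Ratios are expected to be similar across doses, which argues against that explanation, although survival and tissue entry also influence them.

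5. Adopt the smallest transfer that supplies enough events. Going from 50,000 to 200,000 cells adds little to day 5 recovery. If early circulating cells demand a large transfer, keep a 5,000-cell node control and describe the early phenotype as dose-dependent.

6. Use lymph to look for exiting CXCR5+PD-1+ cells, since they can be present there while undetectable in blood.

7. Titrate again whenever the receptor, antigen dose, adjuvant or route changes. This guidance rests on one receptor and one regimen, and the mechanism is unknown. Measure germinal centers directly if they matter, because stable CXCR5 frequency does not guarantee that they are unaffected.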